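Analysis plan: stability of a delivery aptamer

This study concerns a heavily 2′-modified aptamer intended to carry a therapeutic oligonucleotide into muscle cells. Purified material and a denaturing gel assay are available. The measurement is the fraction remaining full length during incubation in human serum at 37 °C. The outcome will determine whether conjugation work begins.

A quick 24-hour verdict from one pool could mistake gentle serum for a durable carrier, because human sera can alter half-life beyond tenfold. We will therefore test at least three sera individually, without heat inactivation, sampling from five minutes onward. Pegaptanib's oligonucleotide, matched for PEG, will run in parallel. The primary endpoint will be the carrier-to-benchmark ratio of exponentially fitted half-lives, reported per serum. Advancement requires at least parity in the most reactive serum and sufficient lifetime for delivery in the others. Because this criterion is unvalidated, marginal outcomes will be replicated.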